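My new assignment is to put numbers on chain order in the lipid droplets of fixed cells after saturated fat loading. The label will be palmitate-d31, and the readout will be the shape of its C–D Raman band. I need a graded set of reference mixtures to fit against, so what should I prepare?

Labeled palmitic acid in oleic acid is tempting, since its spectrum tracks the ratio. But it misses the ordered droplets of palmitate-loaded, fixed HeLa cells whatever the proportions. Personally, I suspect imperfect mixing. DOPC/DPPC-d62 from 0 to 8 covers nearly everything in those cells, with loaded droplets near pure DPPC-d62. I'll dry a few of those phospholipid mixtures and overlay my most saturated and unsaturated treatments under my own imaging conditions. If they agree, I'll build the full series and call anything beyond it out of range.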